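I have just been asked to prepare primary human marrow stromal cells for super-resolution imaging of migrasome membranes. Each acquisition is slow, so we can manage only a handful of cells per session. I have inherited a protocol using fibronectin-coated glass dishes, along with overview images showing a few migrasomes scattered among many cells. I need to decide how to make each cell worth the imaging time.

Migrasomes form on fibres left wherever anchored membrane is pulled out, and stromal cells do this by retracting their edges as well as by crawling. So I needn't choose a surface for motility. I'll use poly-L-lysine at 5 µg/cm², fix at 24 hours and search each cell's full perimeter. I expect richer cells than on fibronectin, probably because fibres hold better. That isn't widely established, so before booking I'll compare median counts on both coatings, equally dosed, in three independent platings.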